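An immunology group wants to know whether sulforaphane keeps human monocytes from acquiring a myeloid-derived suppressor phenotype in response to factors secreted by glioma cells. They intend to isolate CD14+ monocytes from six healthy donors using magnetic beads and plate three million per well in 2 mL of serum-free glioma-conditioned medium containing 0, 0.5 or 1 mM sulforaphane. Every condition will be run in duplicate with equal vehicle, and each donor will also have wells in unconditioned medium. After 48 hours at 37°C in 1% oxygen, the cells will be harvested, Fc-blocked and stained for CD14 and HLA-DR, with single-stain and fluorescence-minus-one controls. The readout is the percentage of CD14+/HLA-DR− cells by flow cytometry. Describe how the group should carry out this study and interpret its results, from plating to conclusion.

The first thing I check is the dose. Sulforaphane usually alters cell signalling at roughly 1–20 µM and becomes toxic in the tens of micromolar, yet this plan uses 500 and 1,000 µM. It is an electrophile that depletes glutathione and modifies protein thiols. Could the cells absorb that much? Each well receives 1–2 µmol, against roughly 10 nmol or less of cellular glutathione, and there is no serum protein to soak it up. I expect nearly all treated monocytes to die well before 48 hours.

That undermines the readout. Dying cells lose CD14, bind antibodies nonspecifically and fragment, so the CD14+/HLA-DR− percentage could fall and mimic protection. Vehicle and fluorescence-minus-one controls would not expose this.

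I would therefore check the units and first titrate roughly 0.5–20 µM in the same medium at 1% oxygen, choosing doses that preserve viability. I would then plate the six donors as planned, harvest both floating and adherent cells at 48 hours, add a viability dye and counting beads, and gate live singlets. I would conclude that sulforaphane prevents the phenotype only if conditioned medium raises the CD14+/HLA-DR− fraction and treatment lowers it within donors without cell loss. At 0.5–1 mM, the experiment would show only toxicity.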